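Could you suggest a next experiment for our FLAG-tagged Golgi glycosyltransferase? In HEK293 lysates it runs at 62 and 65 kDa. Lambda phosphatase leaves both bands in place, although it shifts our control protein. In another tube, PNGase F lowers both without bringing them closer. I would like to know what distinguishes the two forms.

A doublet caused by phosphate can survive each of these enzymes and still collapse under both. Glycans may conceal the shift or obstruct the phosphatase, and your control excludes neither possibility.

Denature one lysate, counter the SDS with NP-40, and prepare matched mock, phosphatase, PNGase F and double digests, deglycosylating first. Include protease inhibitors and omit phosphatase inhibitors. Compare the double digest directly with PNGase F alone. If two bands become one holding roughly their summed signal, phosphorylation probably separates them. How often this happens is unknown, so let those lanes decide.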